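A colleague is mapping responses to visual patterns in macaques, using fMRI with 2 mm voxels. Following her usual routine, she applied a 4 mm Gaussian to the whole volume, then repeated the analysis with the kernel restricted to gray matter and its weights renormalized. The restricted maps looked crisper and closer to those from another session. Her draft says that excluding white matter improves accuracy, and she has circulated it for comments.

Review: The draft's explanation may be right, but this analysis cannot establish it. Macaque cortex is roughly one of these voxels thick, so the mask discards much of each neighborhood. Even with renormalized weights, the restricted kernel averages fewer voxels. A smaller ordinary kernel might produce equally crisp maps.

I would ask for two more analyses: one without smoothing, and one with an unmasked Gaussian tuned to suppress the same amount of noise. To tune it, compute the effective voxel count N = 1/Σw² at each gray matter location, with the weights w summing to one. If the pipeline resamples, run unit-variance white noise through all of it repeatedly and use 1/output variance instead. Reduce the unmasked width until median N matches in each animal. Then check the real residual variance, since correlated noise can upset the match.

Repeat at a few widths and plot agreement with the other session against N. The claim is supported if masking stays ahead at equal N. Should the unsmoothed maps do best, the draft should say that masking reduced the damage from smoothing.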